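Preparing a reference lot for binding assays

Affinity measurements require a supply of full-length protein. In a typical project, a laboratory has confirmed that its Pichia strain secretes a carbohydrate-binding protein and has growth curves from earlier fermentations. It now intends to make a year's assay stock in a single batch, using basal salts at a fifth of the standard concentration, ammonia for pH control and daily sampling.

Relying on pH control for nitrogen is conventional, but diluted medium contains less acid, takes up less ammonia and starts with only a fifth of the normal reserve. Proteolysis can then strike abruptly and destroy the whole lot between daily samples. Add about 5 g/L ammonium chloride before adjusting the pH and inoculating, while retaining ammonia as the base. Because the evidence is limited and the mechanism uncertain, first verify the dose in a pilot, following ammonium and reducing gels every few hours. Harvest when intact protein is most abundant.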